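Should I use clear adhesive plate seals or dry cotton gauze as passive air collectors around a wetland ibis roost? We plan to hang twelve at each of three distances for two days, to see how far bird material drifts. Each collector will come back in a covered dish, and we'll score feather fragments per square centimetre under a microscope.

Best answer: With any sticky collector, ask what happens to it afterwards, since a surface that captures well can upset the analysis. In airborne vertebrate DNA surveys, seals give off-target PCR bands that resist troubleshooting. Paraffin gauze also disappoints, probably through chemical interference, yielding perhaps half the taxa of dry cotton when the cotton is extracted with DNeasy Blood & Tissue.

Those drawbacks, however, arise when DNA has to be extracted and amplified. You are counting fragments by eye, so there is no reaction to disturb. A flat, transparent surface holds them in view, whereas gauze hides them among its fibres. Use the seals, expose the same area at each distance, and count directly on the film.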